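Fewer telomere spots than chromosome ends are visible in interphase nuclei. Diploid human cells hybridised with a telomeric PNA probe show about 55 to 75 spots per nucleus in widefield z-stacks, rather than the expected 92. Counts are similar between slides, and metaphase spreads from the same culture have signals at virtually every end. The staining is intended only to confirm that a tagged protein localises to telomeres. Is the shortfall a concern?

No, 55 to 75 spots is normal for diploid human interphase nuclei imaged by widefield microscopy. Signals at virtually every metaphase end show that the probe and hybridisation are working, and the agreement between slides is reassuring.

The shortfall arises mainly because telomeres closer than about 250 nm laterally, or 600 to 800 nm axially, merge into one spot, and some also associate physically. The shortest telomeres can additionally disappear into out-of-focus haze. Neither matters for confirming localisation, so there is no need to change the staining.

Score the fraction of tagged protein foci that coincide with a PNA spot, using around 30 to 50 nuclei in each of two or three experiments. Do this in individual planes or in 3D, since projections create false overlaps. A few protein foci without a visible PNA partner are expected, as some will sit on faint telomeres. To estimate chance overlap, rotate one channel by 90 degrees and repeat the measurement within the nuclear area.

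Include untagged cells carried through the full protocol, because bright PNA signal bleeding into the protein channel can look like perfect colocalisation. Favour cells with modest expression, where the nucleoplasmic pool is less likely to hide the foci. A representative merged image with a line profile and the percentage overlap will be enough to make the point.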